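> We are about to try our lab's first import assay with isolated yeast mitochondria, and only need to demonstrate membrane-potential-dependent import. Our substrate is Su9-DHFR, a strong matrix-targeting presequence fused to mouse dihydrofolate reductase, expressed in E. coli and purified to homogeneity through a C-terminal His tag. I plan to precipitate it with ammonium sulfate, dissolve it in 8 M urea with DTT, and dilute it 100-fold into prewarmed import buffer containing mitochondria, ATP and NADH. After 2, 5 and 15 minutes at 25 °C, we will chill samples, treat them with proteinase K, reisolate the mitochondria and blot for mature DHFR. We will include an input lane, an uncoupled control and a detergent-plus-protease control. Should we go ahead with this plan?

The main thing to establish is whether anything besides import could give you a protected, mature-sized band that disappears on uncoupling.

DHFR itself is the strongest candidate. I know that its folded form resists proteinase K, and some will refold after dilution from urea. The protease could trim the presequence from unimported protein and leave a core close to mature size. However, reisolating the mitochondria removes soluble core, and any that sticks or aggregates should also appear in the uncoupled sample. It would give background, but is unlikely to mimic a potential-dependent increase over time. The same resistance means that some DHFR might survive detergent plus protease, which would not by itself invalidate the import.

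Could refolding prevent entry instead? Su9 is long enough to reach the matrix import motor while DHFR is still outside, and mitochondria can unfold this domain unless a ligand such as methotrexate stabilizes it. Starting from urea makes entry easier still. For the same reason, I would not worry that purification has removed cytosolic chaperones, since this particular precursor is known to import without them.

Carryover also looks harmless. Your dilution leaves 80 mM urea, which isolated mitochondria tolerate, and it greatly dilutes the DTT and residual ammonium sulfate. The C-terminal tag leaves the targeting end free. Purification through that tag could retain molecules with clipped presequences, but your preparation is homogeneous and the input lane would reveal a smaller species.

Finally, the energy supply suits the organism. Yeast mitochondria oxidize external NADH directly to maintain their potential, and ATP supports the motor. Recombinant precursor can saturate the import sites, but that would affect rate measurements more than your yes-or-no comparison. Sampling from 2 to 15 minutes at 25 °C should capture accumulation.

I am confident in this design, with the quality of your first mitochondrial preparation being the ordinary remaining uncertainty. Expect protected mature DHFR to build up with time and to be largely absent after uncoupling. Yes, go ahead without changes.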